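A well of breast cancer cells, left for three days in the same medium, may barely respond to estradiol. Extra hormone does little, whereas sparse seeding and a complete daily medium change strengthen the growth response. The cells probably condition their liquid with unidentified substances that mask the hormone's effect.

A platinum and nickel glucose electrode likewise loses responsiveness with use. One possible explanation is that gluconate, formed from the sugar, remains on the nickel, and a mildly negative hold between scans improves reuse. Each system appears to be altered by something that it makes and cannot shed.

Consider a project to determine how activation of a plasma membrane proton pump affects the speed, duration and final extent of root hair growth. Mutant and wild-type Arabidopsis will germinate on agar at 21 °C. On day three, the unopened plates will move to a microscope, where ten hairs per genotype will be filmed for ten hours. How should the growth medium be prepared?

The mutant root also sits amid its own output, with protons in place of secreted factors or gluconate. In this system the consequence is known. As the agar acidifies, hairs that began by growing faster stop early, by something like an hour and a half, and finish shorter. The films would seem to show that pump activation inherently limits hair length.

Unlike culture liquid or an electrode, agar cannot readily be renewed or cleaned during measurement, so the protons must be captured where they emerge. The conventional 0.5 g/L MES is insufficient, whereas 10 mM reverses the ranking of final lengths. For one litre, combine 2.165 g MS salts, 10 g sucrose and 1.95 g anhydrous MES, counting any already in the salts. Bring to pH 5.7 with KOH, add 8 g agar and autoclave. Prepare conventional plates alongside, film both genotypes on both media, and compare speed and stopping time separately.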